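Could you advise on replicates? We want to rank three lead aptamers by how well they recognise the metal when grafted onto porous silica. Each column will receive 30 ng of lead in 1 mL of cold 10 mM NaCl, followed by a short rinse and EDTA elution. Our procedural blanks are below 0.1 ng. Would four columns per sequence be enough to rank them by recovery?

Stray lead contamination is what most people would ask about, but your blanks are negligible beside the load. More important is that you are offering a tiny quantity of analyte to a vast internal surface. Low-affinity sites in such numbers can capture as much as the receptor does. Protein purifiers see this when beads bearing a chosen DNA sequence collect so many indiscriminate binders that the real partner is lost among them.

In your columns, both the DNA backbone and the silica could hold lead. I suspect that all three recoveries will overstate recognition, and that their order may reflect DNA loading or exposed silica. Replication would only make that misleading order more precise.

Choose the medium before the sample size. On Sepharose, dilute sodium chloride lets DNA retain divalent metals irrespective of sequence. There, loading in 5 mM MgCl₂ at pH 6.0 and washing with 5 mL per 30 mg, both at 4 °C, removes most cadmium and cobalt and gives about 80% lead recovery, versus about 10% for control DNA. Silica may behave differently, so pilot those conditions on aptamer, poly-T and bare columns, tracking all three metals through flow-through, wash and eluate. Once a medium leaves little lead on the controls and clears the competitors, use the scatter in that medium to set your replicate number.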